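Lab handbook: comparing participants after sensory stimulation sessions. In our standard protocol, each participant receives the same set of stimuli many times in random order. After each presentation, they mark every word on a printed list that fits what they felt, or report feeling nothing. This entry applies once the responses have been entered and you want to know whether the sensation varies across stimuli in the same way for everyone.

Most people first correlate participants' word proportions, then subtract each word's baseline when the result disappoints. Both attempts miss any shared change that people label differently, because they only compare matching columns. Follow these steps instead.

1. Tabulate each participant's word proportions per stimulus. Omit unfelt trials, which describe no sensation.
2. Reduce each table to the principal components explaining 95% of its variance, to consolidate correlated words. Center without standardizing, so rare words are not magnified.
3. Calculate Euclidean distances between all stimuli from that participant's scores. This is the decisive step, because a distance records the size of a change whichever words express it.
4. List each stimulus pair once, dropping the diagonal because its zeros inflate agreement.
5. Correlate these lists for every two participants and average Pearson's r. Jackknife participants for an interval, since pairs are dependent.
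6. Plot the distances and recalculate within clusters, because one sharp boundary can dominate.

A high value indicates a shared pattern of similarity, although the sensations themselves may differ. Validation is limited, so collect direct dissimilarity ratings to check important conclusions.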